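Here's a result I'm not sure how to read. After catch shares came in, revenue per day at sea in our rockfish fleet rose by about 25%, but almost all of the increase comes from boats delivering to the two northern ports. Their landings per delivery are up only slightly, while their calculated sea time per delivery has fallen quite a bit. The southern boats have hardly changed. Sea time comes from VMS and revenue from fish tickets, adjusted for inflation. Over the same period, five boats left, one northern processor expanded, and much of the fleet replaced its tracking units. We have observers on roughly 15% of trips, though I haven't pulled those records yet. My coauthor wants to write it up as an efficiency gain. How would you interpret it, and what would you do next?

I'd suspect the new tracking units first, and hold off on the efficiency claim. The gain comes mostly from calculated sea time, and losing 20% of that would produce your whole 25% rise. I'd work through the explanations in this order.

1. The units may have changed how trips are measured. If the old ones fell silent around the northern ports, as can happen even where in-port reporting is mandatory, missed calls would merge trips and count dock time as sea time. Plot sea time per delivery against each boat's replacement date, and tabulate gaps by port and unit. Then rerun both periods with a common ping interval and port boundaries, also splitting wherever a boat vanishes inbound and reappears outbound with time for a stop. Tune that rule per port against fish tickets, and time each trip end from travel time to the dock.
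2. The processor expansion may have changed deliveries. Boats could be landing nearer their grounds or splitting loads across tickets. Merge tickets by trip, separate steaming from fishing time, and check prices.
3. The five departures may have raised the average. Repeat the comparison using only boats present throughout.
4. Catch shares may really have reduced searching or fishing time, which should show up independently of unit replacement.

Pull the observer records now, because their departure and return times are the quickest test. Compare them with VMS durations for the same trips, by region and unit type, allowing about two ping intervals of error. If only VMS durations fell, it's an artefact, and you should use the rebuilt trips, once they agree with the observers, or logbook times. If both fell, the saving is real, though crediting catch shares still means separating their effect from the processor's, ideally through timing.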